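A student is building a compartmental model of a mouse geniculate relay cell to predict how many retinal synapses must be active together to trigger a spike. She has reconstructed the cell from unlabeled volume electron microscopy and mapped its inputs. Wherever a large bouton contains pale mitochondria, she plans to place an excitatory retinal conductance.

**1. What could make her conductance map wrong?**

Interneuron dendritic terminals (F2 boutons) can also be large with pale mitochondria, so she may model inhibitory inputs as retinal excitation.

**2. What should she do before simulating?**

She should search each candidate's entire surface and trace its parent. One that both makes and receives synapses, or arises from a dendrite with presynaptic sites, is F2. Unchecked assignments remain putative.

**3. Can she simply subtract a standard percentage?**

No. Evidence is limited and varies between labs, so she must measure the error in her own reconstruction.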